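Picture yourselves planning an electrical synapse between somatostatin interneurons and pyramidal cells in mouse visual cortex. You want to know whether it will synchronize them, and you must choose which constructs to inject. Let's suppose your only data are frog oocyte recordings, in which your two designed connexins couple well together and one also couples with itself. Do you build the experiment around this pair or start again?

An engineered connexin can couple with itself in oocytes and yet show no detectable self-coupling in mammalian cells. Starting again now could therefore waste a good pair. So you record from Cx43/Cx45 knockout HEK293FT cells at the expression your cortex experiment needs, choosing transfected pairs the same way throughout. Cx36 and the intended pair are your positives, and untransfected cells give your background. If self-coupling persists, you redesign. If it doesn't, you compare untreated mice, intended-pair mice and mice with each variant on both sides. When only the intended pair alters the circuit, you proceed at that dose.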